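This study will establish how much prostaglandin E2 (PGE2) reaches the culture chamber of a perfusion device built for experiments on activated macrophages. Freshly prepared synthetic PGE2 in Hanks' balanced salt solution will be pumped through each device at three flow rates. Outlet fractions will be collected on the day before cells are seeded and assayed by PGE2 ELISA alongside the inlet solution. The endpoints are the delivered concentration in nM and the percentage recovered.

Concentrations will be read directly from an ELISA standard curve prepared in the perfusion buffer. Dilution-corrected values in ng/mL will be multiplied by 2.84 to give nM, and recovery will equal 100 × outlet/inlet.

Confirmation by isotope-dilution liquid chromatography with tandem mass spectrometry is warranted when activated macrophages contribute other cyclooxygenase products, the probable cause of inflated ELISA readings. These fractions precede seeding and contain no such products, so confirmation is unnecessary. Because that bias is inconsistently observed, any later work on seeded devices will test for it in split samples.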